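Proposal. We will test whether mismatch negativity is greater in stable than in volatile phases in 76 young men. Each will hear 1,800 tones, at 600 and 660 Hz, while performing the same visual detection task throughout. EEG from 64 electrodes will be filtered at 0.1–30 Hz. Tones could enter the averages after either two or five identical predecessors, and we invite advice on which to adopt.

Review. Readers may ask whether task demands differ between phases, but the unchanging visual task answers that.

My concern is that the hypothesis is an interaction, while one of the proposed criteria owes its reputation to a main effect. A convention carries no assurance of adequate precision when it is moved to a smaller quantity, especially one for which the data must be divided more ways.

Here the convention is five predecessors, which will supply about 50–60 trials to each of four cells. The phase difference has around twice the measurement error of the overall mismatch, and the 0.1 Hz cutoff leaves drift that enlarges both errors. Even with 76 participants, the authors could obtain an unmistakable mismatch negativity and abandon a correct hypothesis about it.

I recommend their first option. Define deviants as pitch changes after at least two identical tones, and standards as third tones in a run, identically in both phases. Two is not known to be optimal, but it is better supported than five for this comparison. The proposal should list the resulting cell counts, include central electrodes at and shortly before 200 ms, and commit to the two-tone analysis as primary, reserving five for a comparison of effect sizes and intervals.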